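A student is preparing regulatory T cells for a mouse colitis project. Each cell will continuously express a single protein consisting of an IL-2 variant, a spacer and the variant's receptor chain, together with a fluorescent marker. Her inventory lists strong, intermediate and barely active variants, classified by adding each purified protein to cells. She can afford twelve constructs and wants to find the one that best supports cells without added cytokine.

She should combine all three potency classes with four spacers each and select for lasting survival and growth.

Question 1: Why spend constructs on a barely active variant?

Answer: Attachment to the receptor can invert the inventory's order. A feeble ligand may signal for days while a strong one leaves cells close to starvation. Proximity favors binding without guaranteeing that receptors remain available. Each ligand needs several spacers spanning the modeled gap because their preferences differ.

Question 2: Which measurement should determine her choice?

Answer: She should calculate the marker-positive share after five days without cytokine divided by the share after one day, with fed and starved cultures for reference. Bcl-2 and dye dilution should corroborate any enrichment. Early and day-three phospho-STAT5 stains help interpret the result and reveal activation of unmarked neighbors, but one positive stain does not demonstrate durable support.

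Question 3: Could she simply build the weakest variant alone?

Answer: No. The inversion has slender support from a single mouse system, and the best affinity is unknown. Her own grid must show which pairing works.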